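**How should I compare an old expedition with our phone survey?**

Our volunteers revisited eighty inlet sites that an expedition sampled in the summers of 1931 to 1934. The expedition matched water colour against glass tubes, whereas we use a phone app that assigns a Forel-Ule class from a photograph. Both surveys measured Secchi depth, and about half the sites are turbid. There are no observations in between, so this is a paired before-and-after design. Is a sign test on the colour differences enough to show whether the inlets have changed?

**Best answer**

First establish that both instruments covered the same range. Your app can return all 21 classes. The tubes came as two sets, Forel for 1-11 and Ule for 12-21, and an expedition could carry just the first without mentioning it. Every brown site with an old reading would then seem browner today, and your test would faithfully detect that artefact.

1. Look for separate Ule numbering in the logs before setting values outside 1-21 to missing. Keep apparent outliers for now.
2. Plot class counts for each year, grouping sites that shared a kit. Note the maximum and the proportions that are blank, exactly 11, and 12 or above.
3. Do the same for Secchi depths of 2 m or less, adjusting that limit to where your modern survey commonly gives Ule classes.
4. Multiply each expedition year's number of turbid samples by the fraction of comparable modern samples reaching 12. This is the key check. If it predicts many high readings and there are almost none, treat that year as probably capped, especially with surplus 11s or blanks. Compare similar waters, since green blooms can be turbid and stay below 12.
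5. Identify when, if ever, high classes become consistent. A lone brown reading does not establish routine use. If they occur in all four summers, nothing needs excluding for this reason.
6. Drop capped years entirely, because keeping only their clear sites selects a clear-water baseline. If too few pairs survive, compare Secchi depths instead, bearing in mind that whole-metre records can miss changes in murky inlets.

Then compare old and new colours at matched site, season and Secchi depth. A ceiling that has vanished everywhere while transparency stayed put suggests equipment. Report the comparison with and without the excluded years.

Evidence for this check is limited, and cameras and eyes can disagree. Reading a full tube set beside the app at some turbid sites will show whether your expected fraction is reasonable.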